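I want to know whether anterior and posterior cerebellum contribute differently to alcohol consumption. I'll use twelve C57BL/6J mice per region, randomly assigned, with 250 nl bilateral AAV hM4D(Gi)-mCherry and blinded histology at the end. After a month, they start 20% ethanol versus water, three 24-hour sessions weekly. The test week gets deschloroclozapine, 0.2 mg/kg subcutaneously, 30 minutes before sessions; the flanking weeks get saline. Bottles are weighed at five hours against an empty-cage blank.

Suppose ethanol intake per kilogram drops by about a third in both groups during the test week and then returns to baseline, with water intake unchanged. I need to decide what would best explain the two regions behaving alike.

Let's start with what both groups share: the ligand. Could deschloroclozapine reduce drinking through native receptors? Our saline weeks can't tell us, because every mouse expresses hM4Di. However, 0.2 mg/kg is only modestly above the usual 0.1 mg/kg, and the compound strongly prefers the designer receptor. We would need enough native-receptor occupancy to remove a third of five-hour ethanol intake while sparing water. That is possible, but not our leading explanation.

Could we have hit the same tissue twice? A 250 nl injection spreads roughly a millimetre, so well-separated targets should stay largely distinct, and our histology will reveal overlap.

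Could both manipulations simply impair drinking movements? Unchanged water intake argues against gross impairment, provided the mice drink enough water for a fall to register. Subtler ataxia, worsened by ethanol, could still limit ethanol selectively.

We should therefore favour a real, reversible effect of perturbing either cerebellar region, although equal drops needn't mean equal functions: one site could alter reward and the other motor sensitivity to ethanol. Before claiming that, we should give mCherry-only mice the same ligand schedule, expecting little change, and check coordination with ethanol present. A matching drop in those controls would overturn the cerebellar reading.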